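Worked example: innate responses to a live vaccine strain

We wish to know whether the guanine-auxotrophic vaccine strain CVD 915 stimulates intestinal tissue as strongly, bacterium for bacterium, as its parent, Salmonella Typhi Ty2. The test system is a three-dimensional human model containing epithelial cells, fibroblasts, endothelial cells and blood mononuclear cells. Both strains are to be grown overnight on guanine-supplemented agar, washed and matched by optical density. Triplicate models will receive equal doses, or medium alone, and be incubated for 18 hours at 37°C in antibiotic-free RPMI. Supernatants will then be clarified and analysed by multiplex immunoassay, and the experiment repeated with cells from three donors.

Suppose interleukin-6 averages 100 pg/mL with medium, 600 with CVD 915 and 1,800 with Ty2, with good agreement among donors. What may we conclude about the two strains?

We may conclude that an inoculum of Ty2 elicits more interleukin-6 over 18 hours than an equal inoculum of CVD 915. We cannot conclude that the vaccine strain is less stimulatory per bacterium.

The doses are equal only at the start, so we must ask whether they stay comparable. Ty2 can multiply in antibiotic-free RPMI at 37°C. CVD 915 needs an external guanine source, and RPMI contains no purines. Washing removes the supplement carried over from the agar, while internal reserves and purines from host cells or any serum should support only limited growth.

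The resulting gap is likely to be large. Even at a leisurely doubling time of one hour, Ty2 could increase roughly a thousandfold in ten hours, unless it exhausted the medium first. The vaccine strain might manage a few divisions. For much of the incubation, the tissues could therefore face bacterial loads differing tenfold, a hundredfold or more.

By comparison, the responses above background are 500 and 1,700 pg/mL, a difference of only 3.4-fold. Unequal growth could explain all of it, and CVD 915 might even be the stronger stimulus per cell. Dividing by final counts will not settle this, because cytokine accumulates over time, responses saturate, and overgrowth can acidify the medium and injure the tissue. Agreement among donors does not help, since the same growth difference occurs with each.

To answer the original question, expose the models for a short period, perhaps one to two hours, then wash and continue in gentamicin. Use several doses, and plate bacteria after exposure and at harvest, including intracellular organisms, so that responses can be compared at similar measured loads. Equal numbers of killed bacteria would provide a complementary comparison with no growth at all.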